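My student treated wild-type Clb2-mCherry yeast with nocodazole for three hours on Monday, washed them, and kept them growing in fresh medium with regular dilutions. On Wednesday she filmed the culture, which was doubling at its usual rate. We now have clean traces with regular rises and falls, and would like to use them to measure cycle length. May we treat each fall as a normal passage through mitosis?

Yes, go ahead. Slippage is a serious concern in the mitosis directly following a long nocodazole arrest, because APC/C can fire while kinetochores are still reattaching. Wednesday's cells are many generations beyond that division, are growing normally, and assembled their spindles without drug.

Correct the traces for background, smooth them, and take the interval between successive onsets of Clb2 decline as the cycle length. Summarize mothers and daughters separately, since daughters spend longer in G1. Mention Monday's treatment in the methods, but you need no extra attachment marker.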